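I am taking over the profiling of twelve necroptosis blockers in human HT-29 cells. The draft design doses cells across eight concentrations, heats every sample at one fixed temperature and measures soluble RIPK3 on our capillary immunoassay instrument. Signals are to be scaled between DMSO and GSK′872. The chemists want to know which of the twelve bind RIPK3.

That scale assumes a gap between DMSO and GSK′872, and I doubt there will be one. Although this inhibitor binds purified RIPK3, it does not detectably move the endogenous protein's melting curve. A fixed-temperature experiment samples one point on that same curve, so I would probably be dividing by noise. The observation comes from western blots of a few cell lines and could hide a small shift, but a different detector gives me no reason to assume a usable window.

The binding calls will therefore come from recombinant human kinase domain. Each compound gets a threefold series from 30 µM in a SYPRO Orange melt, beside vehicle and 30 µM GSK′872. I will look for a dose-dependent rise in melting temperature and confirm by ADP detection, using 10 nM RIPK3, 10 µM ATP and four hours, with 1 µM GSK′872 marking complete inhibition.

I will list a compound as a probable nonbinder only if it fails both tests while the reference passes. Should one of the binders reproducibly stabilize RIPK3 in HT-29 cells, it could become our capillary assay control.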